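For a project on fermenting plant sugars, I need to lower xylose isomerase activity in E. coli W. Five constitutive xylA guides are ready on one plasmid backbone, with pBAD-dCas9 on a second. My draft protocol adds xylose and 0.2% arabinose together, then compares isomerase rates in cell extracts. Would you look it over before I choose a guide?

Drop the arabinose from your first run. It represses xylose utilization in E. coli, shrinking the signal you need to distinguish guides, however well matched the control. Uninduced pBAD may already supply enough dCas9. For gusA, such leakage can give about 100-fold knockdown, but your two-plasmid system needs checking.

Compare guides with a no-guide strain using xylose alone, and include that strain without xylose as the baseline. If your best guides approach baseline, stay arabinose-free. Only if all are weak should you test tiny, increasing doses that leave no-guide activity undiminished.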